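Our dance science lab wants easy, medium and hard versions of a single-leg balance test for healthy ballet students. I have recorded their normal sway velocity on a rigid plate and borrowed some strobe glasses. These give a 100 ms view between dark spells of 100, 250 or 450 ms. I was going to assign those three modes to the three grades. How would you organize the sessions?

You may end up with three versions of about equal difficulty. Dividing each dark spell by its full cycle gives 50%, 71% and 82% occlusion, but dividing 1,000 by the cycle in milliseconds shows flicker slowing from 5 to 2.9 to 1.8 Hz. The modes change two properties together, and all lie where healthy sway tends to have flattened out. Expect velocity to rise by roughly half at the first mode and change little afterward.

Begin with a pilot, since trained dancers may respond differently. Include all three modes plus eyes-open and eyes-closed stance, balance the order across students, and note touchdowns and restarts. Express total velocity as a percent increase over each student's eyes-open value. Compare the modes as categories, and award grades only where they reliably separate.

If they overlap, explore occlusion below 50%, where you should not assume the same plateau. Alternatively, keep one mode and grade the task with increasingly soft foam, which is a more dependable way to add difficulty.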